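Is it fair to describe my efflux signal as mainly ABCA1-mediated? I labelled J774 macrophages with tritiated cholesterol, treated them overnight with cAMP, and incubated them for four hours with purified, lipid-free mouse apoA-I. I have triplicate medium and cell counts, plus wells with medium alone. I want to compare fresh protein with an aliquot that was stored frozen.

Yes, it is. That reading goes wrong with apoB-depleted mouse serum, where mature HDL collects cholesterol by other routes and ABCA1 may account for only a tenth of the total. Your acceptor is lipid-free apoA-I, which takes up cholesterol chiefly through ABCA1, and its mouse origin does not change that.

Analyse it in the ordinary way. Calculate 100 × medium counts / (medium + cell counts), subtract the value for medium alone, and compare fresh with frozen protein at equal concentrations across independent runs.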